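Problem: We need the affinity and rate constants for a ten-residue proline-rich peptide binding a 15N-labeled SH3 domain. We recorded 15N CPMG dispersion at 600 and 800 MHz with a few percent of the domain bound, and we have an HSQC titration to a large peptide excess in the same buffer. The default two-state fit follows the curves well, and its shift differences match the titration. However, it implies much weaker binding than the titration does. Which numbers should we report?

Fix the bound population, pB, from the titration Kd, and refit with a separate R2 for the bound state.

The default fit gives both states the same R2. Even a short, weakly binding peptide can exchange between bound conformations, raising the bound R2 far beyond what its mass suggests. The fit compensates by lowering pB, which can inflate Kd about tenfold while leaving |Δω| correct. Good curves and matching shifts therefore do not validate the population.

1. Inspect the last titration points. Binding-site peaks that stay weak, after allowing for residual free-bound broadening, suggest exchange within the complex. Recovery on warming supports this.

2. Obtain Kd from fast-exchanging peaks or full lineshape analysis, at the temperature of the dispersion experiment.

3. Take the total binding-site and peptide concentrations in the dispersion sample, P and L. With S = P + L + Kd, fix pB = [S − √(S² − 4PL)]/(2P).

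4. Fit both fields with the Bloch-McConnell equations. Float free and bound R2 per residue and field, one shared kex, and one |Δω| in ppm per residue.

5. Calculate koff = (1 − pB)kex and kon = koff/Kd. Repeat across the uncertainties in Kd, P and L.

6. Check that the new model fits at least as well, keeps the shift agreement, and puts large bound R2 values where peaks stayed weak. Expect χ² to improve only slightly. Agreement with the titration Kd is imposed and proves nothing.

Report the titration Kd and the constrained rates. Also give the default koff, since its kex may absorb the R2 difference.

The evidence for this error is narrow, so tenfold is a risk rather than a norm. Gauge yours by putting the default pB into Kd = (1 − pB)(L/pB − P). Treat the bound R2 as an effective value that can also absorb concentration errors. Describing the bound conformations requires more data and at least three states.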